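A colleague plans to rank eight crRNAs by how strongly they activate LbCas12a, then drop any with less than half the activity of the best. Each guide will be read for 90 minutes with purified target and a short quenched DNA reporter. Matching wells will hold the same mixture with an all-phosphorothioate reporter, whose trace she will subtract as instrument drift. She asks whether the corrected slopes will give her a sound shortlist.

The shortlist depends on the blank, and this blank needs replacing. Activated LbCas12a cuts short reporters even when every linkage is phosphorothioate. Her drift traces would therefore contain real activity, and subtracting them would understate the slopes. Unless that error happened to scale equally for all eight guides, one near the cutoff could land on the wrong side. A fully 2′-O-methyl blank would be cut too.

I recommend three changes.

1. Reorder the blank with locked nucleic acid (LNA) at every position, keeping the same labels. That design resists cutting for hours. Partial substitution can delay or redirect cleavage, but even good patterns leak a little fluorescence.
2. Because labs have had differing results with these chemistries, test the new blank next to the DNA reporter for three hours, each with and without target. Target should raise the DNA signal and leave the blank at its no-target level.
3. Subtract the verified blank at each time point, then fit the initial slopes.

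With those changes, she should run all eight guides and apply her cutoff.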